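How many samples does it take to prove that a clam is small? Deep-sea sledges skim the mud, and box cores are often sieved only near the top. Both can return nothing but small clams while larger ones go uncollected, possibly because they burrow deeper. When methods leave the same place unsearched, their agreement says nothing about what is there.

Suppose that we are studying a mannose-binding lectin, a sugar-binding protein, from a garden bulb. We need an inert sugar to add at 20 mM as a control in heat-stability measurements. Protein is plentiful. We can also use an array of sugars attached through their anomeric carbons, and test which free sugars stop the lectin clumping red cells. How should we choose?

The two convenient tests, like the two kinds of gear, have overlapping limits, and whatever lies beyond both will be recorded as absent. The array cannot reach a pocket that encloses the sugar's attachment point, the anomeric hydroxyl. The clumping test searches only the sites that grip red cells. A separate pocket for free sugar is therefore our deep mud. A control that bound there could stabilise the protein, and subtracting its effect would shrink the effect credited to mannose.

Whether this lectin has such a pocket is unknown, but a sugar negative in both tests can bind as tightly as a lectin's recognised ligand. So measure binding in solution by titration calorimetry. Give about 50 µM protein twenty 2 µL injections of 20–50 mM sugar in matched buffer, subtracting sugar-into-buffer heats. Run mannose and several candidates, raising concentrations to cover the working dose. Choose a candidate whose titration stays flat at two temperatures.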